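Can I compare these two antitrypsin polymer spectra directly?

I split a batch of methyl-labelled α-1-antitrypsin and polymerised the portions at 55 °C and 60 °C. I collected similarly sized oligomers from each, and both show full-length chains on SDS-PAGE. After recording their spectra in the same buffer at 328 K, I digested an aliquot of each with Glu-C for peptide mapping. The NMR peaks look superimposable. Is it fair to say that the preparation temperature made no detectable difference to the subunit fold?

That is a fair reading, and a direct comparison is the right analysis.

The mention of Glu-C made me check your order of operations. When people use it to prepare a cleaved NMR standard, it cuts four residues before the canonical bond. The shortened strand alters methyl signals low in sheet A, which can then be wrongly blamed on the polymer. They need a standard cut at P1–P1′ with chymotrypsin. Your digestion happened after acquisition, however, and both spectra came from uncut chains, so it cannot have affected your overlay.

To put numbers on the agreement, process and reference the datasets identically, pick corresponding peaks, and work out Δδ = √[ΔδH² + (ΔδC/4)²]. Judge those values against the scatter between repeat acquisitions of one sample. Look for extra or missing peaks too, since a table of matched positions will overlook them.

If nothing exceeds that scatter, report that the subunits are indistinguishable by methyl NMR. Keep the claim to the oligomer sizes you collected, and remember that matching folds do not prove identical connections.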